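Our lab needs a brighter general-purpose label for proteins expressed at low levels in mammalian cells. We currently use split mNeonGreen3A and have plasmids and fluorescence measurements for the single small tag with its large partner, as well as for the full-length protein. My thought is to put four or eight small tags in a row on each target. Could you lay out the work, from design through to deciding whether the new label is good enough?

Put most of your effort into the repeating unit. The native strand performs well alone, but a string of four gives little extra fluorescence, even with spacers and surplus partner. Hydrophobic contacts between copies probably make them unavailable. That mechanism comes from a moderately confident prediction, so let measurements choose the design.

1. Model the array by itself to find contacts between repeats, then examine the assembled barrel for residues it can spare. Here the last aspartate and two methionines matter little to the fold, and the methionines join the predicted cluster.

2. Take those three residues off every copy, leaving positions 1–13. Create variants with one or two aspartates appended, which may push adjacent copies apart. Try each with the more polar tyrosine in place of phenylalanine 12 as well. Separate the copies with five-residue glycine-serine spacers.

3. Mount each array on H2B or a trimmed SUMO domain, as unfused arrays give weak signals. If synthesis fails, double shorter blocks by successive BglII/BamHI ligations. The junction supplies a glycine and a serine within the spacer.

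4. Screen the variants as arrays, with the native array alongside. This is essential, because a solitary strand has no neighboring repeat to stick to. Include single tags and full-length protein as benchmarks.

5. Encode a reference fluorophore on the tag's transcript and a different marker with the large fragment. Transfect four parts large-fragment plasmid to one part tag plasmid, with equal total DNA throughout.

6. For marker-positive cells, compute B as the median of split signal divided by reference signal. The gain from n copies is B(n)/B(1). Also judge B against the full-length protein, since an edit that weakens the single tag inflates the gain.

7. Verify the emission spectrum and search the highest expressers for aggregates, especially at eight copies, where even optimized strands can fail.

Accept the brightest array that passes these checks. Expect a good four-copy design to give a little over twice its single-copy signal, and don't assume that these edits transfer to other fluorescent proteins.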